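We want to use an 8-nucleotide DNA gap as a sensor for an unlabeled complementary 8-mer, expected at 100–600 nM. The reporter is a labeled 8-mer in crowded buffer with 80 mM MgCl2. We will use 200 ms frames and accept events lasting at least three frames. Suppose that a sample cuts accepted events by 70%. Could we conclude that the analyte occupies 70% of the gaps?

You are counting only visits that outlast a threshold, and treating each missing one as a visit that never began. Whenever a competing molecule can also hurry an occupant off, some visits begin normally but end too soon to count.

Your analyte is that competitor, and your threshold is about 600 ms. If it shortens reporter binding, the 70% will combine blocked arrivals, faster exchange and discarded events, and you could misjudge occupancy in either direction.

This is a real possibility: at your concentrations, an unlabeled complementary oligo can markedly reduce dwell in a short gap without any designed toehold. Displacement is the suspected cause, although blocking of unresolved rebinding could look similar. Not every lab finds the effect, so check your own sensor.

Run standards from zero to 600 nM, using the analyte and a single-mismatch version separately. Fit dwell distributions and count both events and localizations, expecting dwell to fall with total binding. Repeat with shorter exposures, which should recover some missed events. If dwell does fall, read unknown concentrations from the empirical standard curve, and do not report the percentage lost as occupancy.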